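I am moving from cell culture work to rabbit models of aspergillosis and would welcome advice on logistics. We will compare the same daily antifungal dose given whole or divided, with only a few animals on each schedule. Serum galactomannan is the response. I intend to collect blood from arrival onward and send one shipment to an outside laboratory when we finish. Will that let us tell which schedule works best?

A galactomannan signal comes from any reactive material in serum, whether or not your infection produced it. Some rabbits therefore start high and stay high, making their schedule look ineffective, and a single final shipment reveals this after replacement is impossible.

Send acclimatization samples immediately. Decide your eligibility limit first, using 0.5 as a starting point, and substitute reserves for animals exceeding it on repeat bleeds. Arrange rapid testing again within a day before inoculation, and assign schedules only after seeing those values. Prevalence is uncertain, so let your own early results determine reserve numbers.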